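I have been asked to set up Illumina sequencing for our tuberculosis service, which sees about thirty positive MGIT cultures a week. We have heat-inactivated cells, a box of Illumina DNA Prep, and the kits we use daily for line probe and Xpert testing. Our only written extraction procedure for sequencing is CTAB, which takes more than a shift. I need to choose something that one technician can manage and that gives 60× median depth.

My instinct is to cross off GenoLyse, our line probe extraction kit, because alkali denatures DNA and tagmentation needs double strands. That would discard a good option. Once precipitated and bead-cleaned, its extracts can sequence about as well as CTAB extracts. Enough usable DNA evidently survives or re-forms, though the mechanism is unsettled. I will pilot it.

I will start with the inactivated cells, saline-washed and DNase-treated to reduce foreign DNA, and follow the kit with the 95°C incubation extended to ten minutes. After ten minutes at 21,000 × g, I will mix 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. That sits at −20°C for an hour before a ten-minute spin at 4°C. Then I wash with 70% ethanol, dry, dissolve in 20 µL of water, clean with an equal volume of AMPure XP beads, and start Illumina DNA Prep.

Could Xpert buffer do the same job? No, its extracts can show high yields and still fail library preparation, even after purification. I must judge each reagent by performance. Nor should I discard a tube just for a poor A260/230 ratio.

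I will screen with a PCR for a mycobacterial target of about 600 bp. A band does not guarantee a library, so my decision will rest on library concentration, fragment size, mapping and depth. I expect a few ng/µL or more, with fragments around 500 to 600 bp.

The ceiling on mean depth is reads × read length × mapped fraction ÷ 4.4 million. Three million 150-base reads at 80% mapping give 82×, but I will plan on a median nearer 66×.

The evidence is thin on failure rates and resistance calls. I will run individual cultures, including sparse ones, beside CTAB before we commit.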